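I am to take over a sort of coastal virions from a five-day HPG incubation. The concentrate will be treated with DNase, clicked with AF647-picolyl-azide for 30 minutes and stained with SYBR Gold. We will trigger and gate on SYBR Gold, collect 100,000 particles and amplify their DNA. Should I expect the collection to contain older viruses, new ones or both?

Dissolved DNA is the usual worry with amplification, but the DNase step addresses that.

I do notice a brief labeling step applied to barely detectable particles. Weak labeling loses such objects whenever selection depends on that label. If we were picking new virions by AF647, many might fall below the gate, and I would start with six oxygen-free hours in dilute dye.

Here the sorter decides by the DNA stain. A new virion may well be dim in AF647, but it will be collected just the same, and a brighter click would not change that. I expect both old and new viruses, to the extent that they are present and visible with SYBR Gold. I will keep the 30-minute reaction and sort as planned.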